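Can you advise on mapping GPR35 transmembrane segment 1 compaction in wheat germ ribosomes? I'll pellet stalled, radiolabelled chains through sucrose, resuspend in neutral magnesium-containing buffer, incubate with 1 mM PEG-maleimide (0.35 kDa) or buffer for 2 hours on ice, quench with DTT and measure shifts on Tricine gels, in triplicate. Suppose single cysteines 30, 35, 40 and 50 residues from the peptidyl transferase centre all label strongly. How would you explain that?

The interpretation depends on whether a cysteine must leave the ribosome before it can react. The tunnel is roughly 100 Å long, and an extended chain covers about 3.5 Å per residue, so it emerges at around 30 residues. A helix covers only 1.5 Å per residue, so a compacted transmembrane segment could delay emergence to roughly 40. Strong labelling at 30 and 35 would therefore seem to indicate extension.

However, that calibration belongs to bulky reagents, typically 5 kDa PEG-maleimide, which are largely excluded from the tunnel. Yours is a short, flexible molecule only several ångströms thick, and the tunnel is roughly 10 to 20 Å wide, opening further at the exit. It should get inside. At 1 mM, an exposed thiol reacts within minutes or less, so over two hours even a site reacting tens of times more slowly could label strongly. That is enough to erase the difference you are looking for.

The buffer control does not cancel this, since it only shows where unmodified chain runs. Nor does comparison with position 50, because fast and slow sites look alike once both approach completion. Released chains could also label at every position, but pelleting and cold, neutral magnesium buffer make wholesale release less likely. A 0.35 kDa shift is small even on Tricine gels, although that would tend to hide labelling rather than create it.

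The likeliest explanation is that the reagent reaches cysteines inside the tunnel, so the result cannot distinguish compact from extended chains. Repeat with 5 kDa PEG-maleimide and a time course. Include a deeply buried cysteine, about 15 to 20 residues from the transferase centre, plus known extended and helical sequences at matched distances. The buried site should stay protected until you disrupt the ribosome. Protection of GPR35 at 30 to 35 residues, relative to the extended standard, would then support compaction.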